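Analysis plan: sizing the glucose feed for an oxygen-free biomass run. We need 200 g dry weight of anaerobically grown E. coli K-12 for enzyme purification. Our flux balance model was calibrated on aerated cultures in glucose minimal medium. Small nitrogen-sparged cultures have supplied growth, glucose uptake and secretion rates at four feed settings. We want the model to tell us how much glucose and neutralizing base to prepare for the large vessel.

Both quantities depend on ATP maintenance, so we will replace that term first. Its aerobic fit absorbs any ATP production the model overestimates and totals about 70 mmol/gDW/h in fast growth. Fermenting cells need about 20, almost regardless of growth rate. Merely closing oxygen would understate biomass yield and inflate both orders.

For each feed setting, we will close oxygen uptake, fix measured growth and succinate secretion, and find the maintenance flux J at which minimum glucose uptake matches the measurement. We will then fit J = NGAM + GAM × μ, where μ is growth rate, allowing a flat line. The intercept, NGAM, becomes the maintenance reaction's lower bound. The slope, GAM, replaces the biomass reaction's maintenance cost, with ATP, water, ADP, phosphate and protons changed together and building-block ATP preserved.

Findings differ between laboratories, so we will test the fit against withheld acetate, ethanol and formate rates. We will then calculate glucose as 200 g divided by predicted biomass yield, and estimate base from predicted acid output.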